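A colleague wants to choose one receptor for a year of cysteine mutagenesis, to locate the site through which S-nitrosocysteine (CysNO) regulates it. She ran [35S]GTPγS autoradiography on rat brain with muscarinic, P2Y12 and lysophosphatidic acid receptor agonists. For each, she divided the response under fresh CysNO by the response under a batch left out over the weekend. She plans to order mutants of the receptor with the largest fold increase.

The order should wait, because her denominator may be deciding the ranking. CysNO exposed to light and air for two days can leave brain sections with almost no stimulated binding. Dividing by those small, noisy values would inflate every ratio and could make an inhibited receptor appear enhanced. This behavior is documented only narrowly, so she needs to check her own batch.

She should rerun the panel with untreated and pH-matched vehicle sections, keep the weekend stock as a separate condition, and add adenosine A1, which is largely insensitive to fresh donor. If the old stock flattens A1 along with the rest, the original ratios should be discarded.

The ranking should use 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal), counting departures from 100 in either direction.

A candidate deserves mutagenesis if its change disappears with 1 mM reduced glutathione during labeling, recurs with fresh S-nitrosoglutathione, and is absent with nitroprusside and 8-bromo-cGMP. Even then, S-thiolation remains possible, and the modified cysteine could lie on another protein.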